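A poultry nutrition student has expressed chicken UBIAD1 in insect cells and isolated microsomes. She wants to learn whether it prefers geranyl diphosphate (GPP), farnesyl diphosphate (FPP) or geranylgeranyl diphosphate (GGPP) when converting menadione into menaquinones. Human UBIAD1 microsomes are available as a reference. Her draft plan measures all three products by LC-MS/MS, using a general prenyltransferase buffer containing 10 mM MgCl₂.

**Question 1. Why might identical buffers give a misleading comparison?**

A supplement can help one reaction while hindering another. In human UBIAD1 microsomes at about 100 nM donor, added magnesium increases product from GPP and FPP up to 30 mM. MK-4 formation from GGPP, however, is greatest with none added. Her buffer would shift the human reference toward shorter donors, and its effect on the chicken enzyme cannot be assumed.

**Question 2. What experiment should she run?**

She should test each enzyme with each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. A starting reaction holds 5 µg microsomal protein, 100 nM donor, 100 nM deuterated menadione and 1 mM DTT in 1 mL of 100 mM Tris-HCl, pH 8.5. After three hours at 37 °C, she adds ethanol and then internal standard, extracts into hexane and measures the products. Tubes lacking DTT or containing mock-infected microsomes should be nearly blank.

For GGPP, the fraction lost is 1 − (supplemented rate / unsupplemented rate). She keeps magnesium only where it helps, then reports donor rankings both under shared conditions and at each donor's optimum, always giving the concentration. Any kinetics should initially span the approximate human apparent Km values, 30 nM for menadione and 175 nM for GGPP, going well above the second because it is extrapolated.

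**Question 3. What must she verify before drawing conclusions?**

Findings are mixed across labs even for human UBIAD1, which can prefer added magnesium and pH 7.0 when purified and given abundant GGPP. She must therefore establish the pH optimum and magnesium response of both preparations herself. Opposing GGPP and FPP trends would make general damage unlikely. Activity at zero supplementation could reflect residual metal, so testing metal independence takes chelation followed by add-back.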